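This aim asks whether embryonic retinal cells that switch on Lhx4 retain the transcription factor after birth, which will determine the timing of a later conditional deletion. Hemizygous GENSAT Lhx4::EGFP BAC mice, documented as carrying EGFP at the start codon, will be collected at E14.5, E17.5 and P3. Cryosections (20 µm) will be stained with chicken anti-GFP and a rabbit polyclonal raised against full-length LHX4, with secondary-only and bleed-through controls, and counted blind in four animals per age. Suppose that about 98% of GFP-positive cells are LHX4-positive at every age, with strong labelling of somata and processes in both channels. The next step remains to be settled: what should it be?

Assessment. Near-complete overlap at all three ages would ordinarily indicate that LHX4 is retained and that deletion could be timed accordingly. The inference holds only if the rabbit signal measures endogenous protein independently of the reporter.

Persistence of EGFP is not itself an obstacle, since a long-lived reporter helps reveal cells that have lost the factor. Optical leakage is addressed by the bleed-through controls. Recognition of the closely related LHX3 is conceivable with a full-length immunogen, but LHX3 is also nuclear and would not explain labelled processes. That distribution is the anomaly. A LIM homeodomain factor should be concentrated in nuclei, whereas free EGFP fills the cell, and here the supposed LHX4 signal follows the reporter everywhere.

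Several mechanisms could tie the channels together. The rabbit serum might recognise EGFP, or the anti-rabbit secondary might bind the chicken primary, which a secondary-only control cannot reveal. Alternatively, the BAC might produce an unexpected product carrying both EGFP and LHX4 sequence. Insertion at the start codon should prevent this, but the documented design does not establish what this line actually expresses. Each mechanism would give about 98% overlap at every age, even if the endogenous protein disappeared at birth. Blind counting of more animals would only reproduce it.

The next step is therefore to stain transgene-negative littermates, which hemizygous breeding already supplies, beside transgenic sections at E17.5 and P3. Both genotypes will receive the rabbit antibody without anti-GFP, under identical imaging settings, with the embryonic tissue showing whether endogenous protein is detectable at all. Process labelling confined to carriers would implicate a transgene product, while its disappearance from both genotypes would implicate the double-staining reagents. Nuclear staining in the expected layers of P3 non-carriers would support postnatal expression. A reporter-linked artefact is judged more likely than genuine cytoplasmic LHX4, although retention may still prove real, and the deletion schedule will remain open until this comparison has been read.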